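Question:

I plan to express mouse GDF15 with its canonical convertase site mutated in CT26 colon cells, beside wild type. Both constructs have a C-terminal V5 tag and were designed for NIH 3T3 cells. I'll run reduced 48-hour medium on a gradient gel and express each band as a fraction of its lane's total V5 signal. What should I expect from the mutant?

Best answer: Uneven loading won't matter much, because you compare bands within a lane. The uncertain part is whether a disabling mutation gives a true zero, since these often leave some activity. E. coli mutants lacking a supply enzyme for a surface sugar still respond to an antibacterial protein that needs it, possibly because some receptor survives.

For you, surviving activity would mean a mature band, which you might misread as showing that the canonical site is unimportant.

Expect a shift toward precursor, but not necessarily a complete one. Human GDF15 R193A resists processing in SW480 yet gives mature-sized protein in Caco-2, possibly from a second motif. That doesn't predict your cells, so search the whole mouse precursor for backup convertase motifs, add an empty-vector lane, and measure the processed fraction in each host. If mature protein persists, test a double mutant and confirm that it is still secreted.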